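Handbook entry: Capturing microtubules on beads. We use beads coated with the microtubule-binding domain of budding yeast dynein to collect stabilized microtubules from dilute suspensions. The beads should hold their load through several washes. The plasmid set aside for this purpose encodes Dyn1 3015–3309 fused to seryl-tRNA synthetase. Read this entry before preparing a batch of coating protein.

Starting at residue 3015 puts the stalk helices in the weak-binding 89:82 alignment, or register.

1. Sequence the junctions, because four residues switch the register.
2. Graft Dyn1 3097–3220 directly onto the synthetase's coiled coil, without flexible linkers. Replacing the stalk gives roughly ninefold tighter binding.
3. If you need the stalk, use 3019–3309 (85:82) with a K3077C/A3250C disulfide, because full strong binding requires cross-linking. Omit reducing agents, which break the bond.
4. Measure microtubule affinity before coating, because the ninefold estimate is imprecise. Expect a graft Kd near 1 µM.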